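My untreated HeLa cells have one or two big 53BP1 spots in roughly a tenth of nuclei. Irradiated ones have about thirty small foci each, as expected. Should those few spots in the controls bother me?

No, those are almost certainly 53BP1 nuclear bodies, and one or two in about a tenth of untreated HeLa nuclei is normal. They form around DNA that was left incompletely replicated in the previous cycle, often at fragile sites, and was carried through mitosis. They persist through G1 and disappear during S phase. Their size and low number distinguish them from your radiation-induced foci, and the irradiated result shows that the staining is working.

You only need to handle them consistently when you count:

- Report foci per nucleus with the untreated baseline alongside. These bodies contribute only about 0.1 to 0.2 spots per nucleus on average, which is negligible against thirty.
- If you score the percentage of positive cells, a threshold such as five or more foci keeps them from counting as a response.
- Take more care at low doses or late repair times, such as 24 hours, when residual foci can also be few and large. Use a time-matched untreated control, since size alone won't separate them reliably.
- Set your exposure and detection threshold to pick up the small foci, then apply the same settings to everything. Check that the software isn't splitting one large body into several spots.

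There's no need to confirm their identity for a routine experiment, but if a reviewer asks, co-stain for cyclin A. The bodies should lie mostly in cyclin A negative G1 nuclei. Staining for γH2AX won't make the distinction, because both structures contain it.

I'd only investigate if the fraction climbed well above your usual level, or if many untreated nuclei developed numerous small foci. In that case, test for mycoplasma, check for overgrown cultures and thaw an earlier passage. Noting the percentage in each experiment gives you a handy running check on culture health.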